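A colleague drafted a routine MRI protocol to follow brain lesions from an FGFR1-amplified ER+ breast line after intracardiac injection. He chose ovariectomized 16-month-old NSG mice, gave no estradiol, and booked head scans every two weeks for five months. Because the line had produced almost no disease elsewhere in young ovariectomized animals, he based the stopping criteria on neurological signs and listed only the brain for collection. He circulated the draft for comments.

Review: This protocol could miss the disease that ends the experiment. Old mice can support ER+ metastases outside the brain even without ovaries or estradiol, so the clear bodies of young animals offer little reassurance. Assume that most of this cohort will develop systemic tumors.

Add body scans to each session, include stopping criteria for weight loss, body condition, breathing and mobility, and examine organs and bones at necropsy. Since support for this expectation comes from few lines, follow a small aged group first and book the remaining scans around its course.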